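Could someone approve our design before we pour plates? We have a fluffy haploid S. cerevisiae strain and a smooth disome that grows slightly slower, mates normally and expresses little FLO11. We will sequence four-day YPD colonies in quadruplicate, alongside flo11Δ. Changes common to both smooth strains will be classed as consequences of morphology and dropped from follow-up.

Best answer: You are assuming that your knockout removes only the property you chose it for. Functions often share parts, so several can fail together while one takes all the blame. Trimming a protein's docking site for 14-3-3, for instance, also impairs the phosphorylation that docking needs, so cell assays exaggerate the lost affinity.

Your knockout removes structure, but it also changes many genes, including the upstream regulators TEC1 and MGA1, probably by feedback. Because your disome is low in FLO11, it may share that response regardless of shape. You could discard the very regulators that help make it smooth.

Losing structure can itself have very little effect on expression, so add two independent cis3Δ isolates. Check that they are smooth and retain most FLO11 expression; roughly 70% is reasonable. Plot each deletion's fold changes against the disome's, comparing magnitudes among the strongest responders, since overall correlations can look alike. Set aside only changes of similar size in all smooth strains, and keep those shared with flo11Δ alone for follow-up.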